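A fly neuron can go on glowing even when the repressor GAL80 is supposed to have switched off its label, probably because repressor and activator levels vary between cells. An anatomist who assumes that it has gone dark will credit its branches to the neighbouring cell under study.

Sediment microbiologists face a similar accounting error. They add octyne to stop ammonia-oxidizing bacteria, and assign whatever nitrate still forms to archaea. The bacteria can stay substantially active, inflating the archaeal share. In both cases, one contributor is presumed silent, and its output gets booked to another.

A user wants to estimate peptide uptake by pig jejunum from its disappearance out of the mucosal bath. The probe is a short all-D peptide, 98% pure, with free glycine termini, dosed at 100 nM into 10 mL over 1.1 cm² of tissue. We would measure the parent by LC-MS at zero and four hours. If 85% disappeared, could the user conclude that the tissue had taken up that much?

That subtraction treats digestion as silenced. D-substitution stands where GAL80 and octyne stood, and any surviving cleavage would be counted as uptake, making a poorly absorbed probe look well absorbed. Here, however, there is no inhibitor dose to adjust, because the gap is in the molecule. Glycine is achiral, and brush-border peptidases can trim it from a free end even beside D-residues.

The half-life may therefore be only about double the L form's. Without L-form data, we start from 80 minutes, which leaves about 12% at four hours and could explain the entire loss. Findings vary between laboratories, so test this on your tissue. Send us samples from 0, 20, 40, 80 and 160 minutes, and request fragments shortened at each end and at both. Don't rely on the L form's main product, which might lack the C-terminal glycine, because the D form may chiefly lose an N-terminal one. Look for fragments rising as the parent falls, and measure tissue and serosal fluid before reporting any loss as uptake.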